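Can a sample pass inspection after losing the ability you want to study? Endosomes, the vesicles through which cells take things in, can be flattened into membranes for watching viruses fuse. After freezing, they may still capture virus yet permit no fusion, possibly because the membrane assembles badly. One sturdy property is no guarantee that a frailer one has survived routine handling.

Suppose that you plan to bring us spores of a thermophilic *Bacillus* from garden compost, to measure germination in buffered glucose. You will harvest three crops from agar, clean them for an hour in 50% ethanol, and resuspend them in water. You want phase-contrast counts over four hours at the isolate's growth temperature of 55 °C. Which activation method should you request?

The default would be a heat shock, another temperature treatment applied by custom, and so another chance to disable a sensitive component unseen. A spore's bright appearance, like virus capture, could persist while its sugar response, like fusion, disappears. You would then underestimate germination and perhaps dismiss glucose wrongly.

There is a specific reason for caution. *Geobacillus* and *Parageobacillus* spores are activated by either ethanol or 30 minutes at 100 °C, but ethanol followed by that heating leaves no more than 5% germinating. Your cleanup may therefore be your activation already. This is untested in your isolate, and whereas endosomes can simply be left unfrozen, your spores may need some treatment.

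Request a pilot, and divide each crop before cleanup into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Wash four times with water after ethanol. We will score 100–150 spores at zero and four hours, with and without 100 mM glucose. If the problem applies, the doubly treated portion should fall well below the singly treated ones. Adopt whichever single treatment responds best, and don't combine them by default.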